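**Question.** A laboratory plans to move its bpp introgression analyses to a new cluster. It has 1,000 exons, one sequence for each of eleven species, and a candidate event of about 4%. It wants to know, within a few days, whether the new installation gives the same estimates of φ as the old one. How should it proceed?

**Model answer.** Limited time invites a reduced model, and conclusions can depend on such choices more than their error bars admit. A ring's calculated aromaticity, for instance, can change with the quantum-chemical method despite good diagnostics.

That matters when a result from one setup is taken as a fact about nature. With single sequences, bpp support for weak introgression can come or go with the species and other events included, and it might here.

But the question is only whether two installations agree. Any effect of the species set will be common to both. Use the donor, recipient and sister, with identical alignments, priors and settings. Run a few chains on each machine, confirm convergence, and check that the estimates and intervals of φ agree within Monte Carlo error.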